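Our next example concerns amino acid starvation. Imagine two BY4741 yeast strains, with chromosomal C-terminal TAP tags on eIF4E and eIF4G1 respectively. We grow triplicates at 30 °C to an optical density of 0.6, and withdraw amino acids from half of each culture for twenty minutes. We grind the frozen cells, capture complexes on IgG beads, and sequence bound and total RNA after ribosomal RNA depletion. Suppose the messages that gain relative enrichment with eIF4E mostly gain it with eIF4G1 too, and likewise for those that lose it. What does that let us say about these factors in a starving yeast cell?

We can say that starvation shifts the two factors' association with messages in a coordinated way, as we would expect if they engage and leave mRNAs together as parts of eIF4F. Had eIF4G1 been selectively stripped from many messages that kept eIF4E, we would see the profiles diverge.

Could the tags mislead us? They would have to distort the starvation response enough to create the same pattern from two different proteins. That is unlikely, particularly as eIF4E is essential and its tagged copy supports growth, and we compare each strain with its own fed half. A somewhat stronger or weaker shutdown would mainly alter the size of the shifts. We conclude that starvation changes which messages are relatively favoured, and that both factors largely follow the same change.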